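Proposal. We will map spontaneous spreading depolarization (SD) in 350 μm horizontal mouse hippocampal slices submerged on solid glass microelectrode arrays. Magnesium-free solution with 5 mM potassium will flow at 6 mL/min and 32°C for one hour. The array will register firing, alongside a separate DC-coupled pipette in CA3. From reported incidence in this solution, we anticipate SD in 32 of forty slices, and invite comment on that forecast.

Review. Many readers will worry that array amplifiers filter out slow shifts, but the DC pipette covers that. My question concerns moving tissue onto a new instrument while retaining the old expectation of how it behaves. An instrument that houses a specimen is also its environment, and can change how often the phenomenon occurs.

The solid array prevents flow beneath the slice. In conventional submerged chambers, mouse slices reach about 80% SD only with flow on both sides, and manage about 20% with flow above, probably because they get less oxygen. I don't have a rate for these arrays, but I suspect that the yield will be closer to eight slices than 32. That would leave the maps badly undersampled.

The proposal should state that SD incidence in this solution depends chiefly on species and chamber, and support its forecast accordingly. I recommend dividing slices from the same mice between the array and a chamber with two-sided flow, both at 32°C and 5–7 mL/min, and recording CA3 for the entire hour. If the mounting matters, SD should be clearly rarer on the array. The authors could then test a mesh array that permits flow underneath, or budget from the measured rate, which at 20% means about 160 slices. Rats offer no fallback, since submerged rat slices give mostly seizure-like events and scarcely any SD even with two-sided flow.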